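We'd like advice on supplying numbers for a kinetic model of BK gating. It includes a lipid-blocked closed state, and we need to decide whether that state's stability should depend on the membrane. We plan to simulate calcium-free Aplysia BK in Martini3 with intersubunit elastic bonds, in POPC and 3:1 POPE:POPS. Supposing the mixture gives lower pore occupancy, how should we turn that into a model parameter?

Most people would take the occupied fraction f from normally solvated runs and use f/(1 − f) as the blocking equilibrium constant. Here that would mostly describe headgroups visiting a wet cavity. The atomistic pore usually dewets, and its block involves tails, whereas your Martini3 pore stays hydrated and holds roughly half as much lipid or less. Once water is excluded, entry jumps and the two membranes become nearly indistinguishable.

Confirm the hydration mismatch against calcium-free atomistic data, then give each membrane an additional dry condition. Clear the cavity of water and apply a spherical flat-bottomed repulsion to water beads, initially 1.1 nm in radius, tuned to dry nothing else. Use the same backbone restraints throughout and check that the sphere stays aligned. Gather tens of microseconds per condition over independent replicas, counting tails apart from headgroups.

Dry runs are your best bet for the dewetted state, though the imposed void may obscure a true lipid preference. Carry separate wet and dry estimates into the model, and don't make block membrane-dependent on the wet result alone.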